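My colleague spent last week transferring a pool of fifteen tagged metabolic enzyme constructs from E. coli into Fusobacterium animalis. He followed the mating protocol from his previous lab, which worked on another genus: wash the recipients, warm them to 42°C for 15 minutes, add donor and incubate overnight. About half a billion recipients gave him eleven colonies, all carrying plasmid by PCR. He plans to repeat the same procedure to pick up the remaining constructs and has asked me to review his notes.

Borrowing a heat shock from another organism is common practice, but a stress that promotes conjugation in one bacterium may do little in the next. His frequency, about 2 × 10^-8, is within the 10^-8 to 10^-7 expected of F. animalis with no treatment at all.

He should replace the warming step with 15 minutes in 12% (vol/vol) ethanol, applied only to the recipient and washed out before mixing. That may deliver about four times as many transconjugants per cell.

He also needs a bigger culture. By the rule k × ln(20k), fifteen equally abundant constructs call for about 86 independent transconjugants to be 95% sure of getting them all. At his present frequency, that means roughly four billion recipients, or one billion if ethanol gives its full benefit. He should add a surplus for siblings and confirm coverage by genotyping.

The basis for this advice is narrow, and other strains or heat regimens could behave differently. He can check by splitting several cultures, measuring viability before and after treatment, and seeing whether ethanol increases the actual colony total over untreated cells.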